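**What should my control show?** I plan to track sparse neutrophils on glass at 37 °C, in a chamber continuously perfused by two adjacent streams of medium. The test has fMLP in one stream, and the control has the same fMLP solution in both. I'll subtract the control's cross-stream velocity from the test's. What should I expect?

**Best answer:** Subtracting a treated control is risky if it produces the effect under study. The supposedly inactive compound PIR3.5, for instance, outkills its partner inhibitor in some leukaemia lines, for unknown reasons.

To steer cells chemically, though, your control would need a concentration difference. In collagen droplets, equal attractant inside and outside can still give outward drift, possibly because the gel adsorbs some, so subtraction can remove real chemotaxis. You have no gel, and one solution is constantly renewed across the chamber.

Expect active control cells with no attractant-driven preference for either side. Subtract their cross-stream velocity as planned, and read a remaining movement toward the fMLP stream as chemotaxis.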